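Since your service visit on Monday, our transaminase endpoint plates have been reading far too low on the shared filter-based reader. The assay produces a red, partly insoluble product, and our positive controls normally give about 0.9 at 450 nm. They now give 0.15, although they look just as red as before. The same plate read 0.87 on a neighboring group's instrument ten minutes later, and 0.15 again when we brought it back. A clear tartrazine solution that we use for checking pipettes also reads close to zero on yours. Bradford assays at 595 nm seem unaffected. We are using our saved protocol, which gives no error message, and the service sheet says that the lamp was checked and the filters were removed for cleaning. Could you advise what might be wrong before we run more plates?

The most likely explanation is that the 450 nm filter went back into the wrong position after cleaning. The reader selects filters by slot, so your protocol could be measuring at another wavelength without reporting an error. Tartrazine absorbs strongly at 450 nm but hardly at all above about 520 nm, which fits, and the normal Bradford readings argue against a lamp fault.

1. Read tartrazine against a water blank with every installed filter. A strong signal at a setting where it should be transparent, such as 570 or 620 nm, probably identifies the misplaced filter. A signal at 405 nm is normal.
2. If the wheel is user accessible, switch off and compare the filter markings with the slot assignments in the software, handling filters only by their edges.
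3. Return any swapped filters to their listed positions, or have us do it. If the positions match, check that the saved protocol still points to the correct slot.
4. Confirm that tartrazine and a positive control agree with your neighbors' instrument.

If this does not resolve it, we should return to check the filter and wheel alignment. Please use the other reader meanwhile, and warn other users that results since Monday may need repeating, as a swap would affect at least two wavelengths. I'm sorry for the disruption.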